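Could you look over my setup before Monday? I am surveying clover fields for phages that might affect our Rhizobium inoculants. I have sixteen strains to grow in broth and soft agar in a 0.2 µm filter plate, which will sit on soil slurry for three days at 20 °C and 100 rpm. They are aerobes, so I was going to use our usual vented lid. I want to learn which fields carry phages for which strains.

Replace that lid with adhesive PCR film, rubbed down until every well is closed. The slurry will not dependably top up vented wells, so you could get weak broth titres and blank agar results from fields that do contain phages. You need no wicking to bring phages in, and aerobes can still produce them under film.

I cannot promise that for each of your strains. Try a sealed pilot on slurry spiked with a known Rhizobium phage, looking for unchanged well volumes and titres well above the slurry's, before using your field samples.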